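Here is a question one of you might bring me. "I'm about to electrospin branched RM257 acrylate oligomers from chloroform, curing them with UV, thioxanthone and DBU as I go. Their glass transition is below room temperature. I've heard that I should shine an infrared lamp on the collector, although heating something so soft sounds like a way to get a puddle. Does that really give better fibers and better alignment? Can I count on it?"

Yes, for that chemistry, with the drum surface near 50 °C. You get better-defined fibers, and you get better-aligned mesogens within them. Keeping the drum cool to stop the fibers from fusing and relaxing sounds sensible, and it gives you the worse mat. The lamp might speed the cure, or it might speed drying; neither explanation has been shown, and you can use the effect without choosing between them.

So set up the lamp, for which 250 W is workable, and adjust it until the surface reads about 50 °C. Then check your own rig by spinning a single solution twice, once warmed and once unheated, with every other dial untouched. Wash both mats in dichloromethane. Take them to the electron microscope for shape and to the polarizing microscope for alignment, because you can lose one while keeping the other.

Should the heated mat look worse, back off the temperature. Should both look bad, work on initiator, UV and crosslink density. And if you only have material for one run, do it with the lamp on.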